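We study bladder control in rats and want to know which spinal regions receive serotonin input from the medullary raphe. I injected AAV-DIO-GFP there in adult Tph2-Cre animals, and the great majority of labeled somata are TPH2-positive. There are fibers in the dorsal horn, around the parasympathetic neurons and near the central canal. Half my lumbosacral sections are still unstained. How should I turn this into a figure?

Your evidence of serotonergic identity is all in the medulla, while your claim concerns virally labeled axons in the cord. DIO vectors can produce some GFP without Cre, and non-serotonergic neurons in and around the medullary raphe also project spinally. A small number could supply much of the label in one lamina.

Use your remaining sections to detect GFP, serotonin and the serotonin transporter together, titrating the antibodies on rat cord. Take high-magnification confocal stacks in all three areas. Follow each green fiber through the stack, and count it when either marker accompanies it along its course. Isolated points of overlap are insufficient in such densely innervated tissue.

Build the figure from fields confirmed this way. Beside each, plot double-labeled length as a fraction of all GFP length for every rat. Show the other fibers separately as unconfirmed, since some may simply have stained poorly.

Leak estimates from ascending mouse axons may not transfer to your preparation. Inject Cre-negative littermates with the same dose and examine their cords to gauge it.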